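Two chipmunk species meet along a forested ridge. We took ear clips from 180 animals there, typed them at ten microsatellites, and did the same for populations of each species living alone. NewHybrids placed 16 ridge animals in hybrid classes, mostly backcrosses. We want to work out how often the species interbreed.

Sixteen of 180 is about a tenth, which ten microsatellites can yield without any interbreeding. Repeated mutation gives both species alleles of equal length, so some pure animals look mixed. If each is miscalled with probability f, expect 180 × f false hybrids, or 18 at f = 0.1. That rate is only a rough guide, so measure yours by running simulated pure genotypes through identical settings. Doubt that any hybrids exist until your count clearly exceeds that expectation and the same animals stay flagged in Structure and in subsets. Ideally, confirm them with thousands of SNPs.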